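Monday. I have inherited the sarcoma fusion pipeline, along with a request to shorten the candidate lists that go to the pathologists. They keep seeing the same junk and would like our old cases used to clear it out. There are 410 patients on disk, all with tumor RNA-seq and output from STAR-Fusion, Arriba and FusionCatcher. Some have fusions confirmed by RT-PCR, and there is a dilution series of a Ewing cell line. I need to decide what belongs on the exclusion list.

My instinct is to tally every pair in every file. But then the most prolific caller writes the list. If it scatters false EWSR1–FLI1 calls across unrelated tumors, I would delete the real thing even when all three programs find it.

So I need to preserve who called what, for archived and incoming cases alike. I'll harmonize symbols, match pairs in either order, and require two callers within a sample before considering recurrence. Demanding three would let one miss sink a driver.

A pair's frequency will be the patients meeting that requirement divided by 410. I'll exclude above 10%, provided our commonest driver sits well below that. Alongside it I want three per-caller frequencies. If only one is high, I'll discount that vote and read the remaining evidence. Known pathogenic pairs bypass filtering with two votes and go to review with one.

These frequencies are reasoned remedies without much validation. I'll run the dilutions and confirmed cases, omitting each patient from the table, then repeat without the bypass to see where an unfamiliar driver would disappear.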